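Anyone profiling tissue proteins would naturally assume that collagenase wipes out the collagen signal, since it makes pieces that routine mass spectrometry searches overlook. Yet collagen IV stays near the top of the list in digested basement membranes. Its enzyme-resistant ends probably supply enough strongly detected peptides to keep it there.

We ask imaging users to remember the broader point. An instrument can register a tough fraction of a sample long after the whole has been dismantled.

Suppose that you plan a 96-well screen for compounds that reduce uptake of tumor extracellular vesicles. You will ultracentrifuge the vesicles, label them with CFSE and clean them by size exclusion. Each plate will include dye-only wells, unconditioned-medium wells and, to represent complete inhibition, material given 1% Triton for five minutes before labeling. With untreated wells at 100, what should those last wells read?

Be prepared for a value near 100, even if both other controls are low. As with collagenase, the reagent attacks a structure that the readout does not strictly require. CFSE marks protein, and the column collects large objects, so unlysed vesicles or protein aggregates could do what collagen's ends seem to do. Which is chiefly responsible remains unknown, and the evidence is limited, so your preparation may differ. A high floor would collapse your assay window and inflate the apparent inhibition by compounds.

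Do not define complete inhibition with an unverified detergent sample. Use dye-only wells for the floor, and dilute untreated eluate to confirm that a substantial drop is measurable. Before booking the screen, bring us treated and untreated eluates for particle counting, fluorescence measurement and electron microscopy. Use the Triton sample as a blank only if these show that its labeled particles were destroyed and cleared.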